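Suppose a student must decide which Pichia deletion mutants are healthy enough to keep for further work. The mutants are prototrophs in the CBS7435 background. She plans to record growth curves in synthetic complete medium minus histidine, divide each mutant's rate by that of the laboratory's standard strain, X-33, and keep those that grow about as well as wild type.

Could she keep unhealthy mutants? Yes. Omitting histidine slows X-33 in this medium, and a slow reference flatters every mutant.

How can she check? She should grow replicates of X-33 and CBS7435 with and without histidine, separating lag from the exponential slope of ln(OD). Improvement in X-33 alone reveals its own limitation.

Is adding histidine enough? No. It belongs in X-33 growth measurements, but X-33 still differs from its ancestor CBS7435 by over 70 mutations. She should choose mutants against CBS7435 grown in the same medium.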